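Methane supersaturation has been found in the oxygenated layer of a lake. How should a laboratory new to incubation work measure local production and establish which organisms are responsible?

Start with sealed bottle incubations to demonstrate production, since methane can also arrive from shoreline sediments.

1. Profile methane, oxygen, temperature and chlorophyll, then collect water at, above and below the methane peak.
2. Overflow 120 mL serum bottles and seal without bubbles using preboiled butyl stoppers. Incubate at lake temperature, in ambient light and darkness, with 0.2 µm filtered and killed controls.
3. Sacrifice four bottles per treatment at 0, 12, 24 and 48 hours, checking oxygen. Replace 20 mL with nitrogen, shake for two minutes and analyse by GC-FID, including dissolved methane in the total. The slope gives net production. Practise first until replicates agree within about 3%.
4. Test likely sources separately. Inhibition by 10 mM BES suggests methanogens. However, BES can also stimulate production in lit, oxygenated water, so an unchanged or higher rate could hide inhibition. Report only its net effect, and judge methanogen activity from mcrA transcripts in untreated bottles. Stimulation by 1 to 10 µM methylphosphonate, suppressed by phosphate, suggests phosphonate-degrading bacteria. Light dependence suggests phytoplankton or other photosynthetic microbes, although light can also inhibit methane oxidation.
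5. Identify candidates using size fractions, 16S and 18S sequencing, and mcrA and phnJ transcripts. Confirm with 13C-labelled substrates and, ideally, cultures, because genes alone show only potential.

If methane stays flat, oxidation may be masking production, so measure it with a 13C methane spike. If both are negligible, sample a transect towards shore to test for transport.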